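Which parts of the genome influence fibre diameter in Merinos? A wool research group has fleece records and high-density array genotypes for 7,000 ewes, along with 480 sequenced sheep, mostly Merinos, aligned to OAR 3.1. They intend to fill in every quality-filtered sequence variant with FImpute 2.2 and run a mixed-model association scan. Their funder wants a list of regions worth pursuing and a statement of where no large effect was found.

An imputed genotype is a copy from a reference haplotype, chosen because nearby array markers match. With few markers, different haplotypes look alike. Duplications, assembly errors or extreme polymorphism can leave a stretch short of usable markers while crowding it with sequence variants, so many genotypes rest on one weak match.

Two consequences follow. FImpute may abandon an entire chromosome over that stretch. If it finishes, the effective sample size there is roughly N × r², where r is the correlation between true and imputed genotypes. At r = 0.5, 7,000 ewes are worth 1,750, and an absent peak means little. The funder's list therefore depends on locating these stretches.

1. Before making input files, tally array markers and sequence variants in consecutive 1-Mb bins. Mark bins well below the chromosome median for markers, particularly if they are well above it for variants. There is no established threshold.
2. For this assembly and version, cut chromosome 10 at 70–74 Mb from both genotype files and the map, and renumber the indices. Evidence for this crash is limited, and an uncut trial run will show whether it affects your panel.
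3. Retain but label the major histocompatibility complex, near 25–28 Mb on chromosome 20. Expect weak patches on chromosomes 4, 7, 14 and 21 and at chromosome ends.
4. Should another job abort, cut its most extreme marked block before adding memory.
5. Run five-fold cross-validation, masking sequenced Merinos to the array and withholding them from the reference. Plot mean r per bin, since chromosome averages conceal local failures.
6. If computation allows, consider Eagle followed by Minimac3. Keep dosages with R² above 0.4 initially, and calibrate that against cross-validated accuracy. Review rejected candidates, because most missense variants may be lost.
7. Report bins below about r = 0.7 as unreliable, with or without peaks, and removed intervals as untested.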